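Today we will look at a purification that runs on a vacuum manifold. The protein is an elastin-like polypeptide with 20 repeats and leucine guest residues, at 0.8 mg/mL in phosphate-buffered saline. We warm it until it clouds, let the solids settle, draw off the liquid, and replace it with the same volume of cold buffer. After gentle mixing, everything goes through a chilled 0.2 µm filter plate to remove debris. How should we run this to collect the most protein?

Keep the warm stage brief, chill immediately, and bath sonicate on ice for about 30 minutes before filtering. Leucine chains this short can stay aggregated far below the temperature at which they clouded, even though longer ones redissolve. A filter removes those aggregates just as a cold spin would, so your product leaves with the debris. The risk rises above roughly 0.4 mg/mL, so start more dilute if you can. Laboratories report mixed results on this behavior, so filter a little first and compare feed and filtrate on a gel.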